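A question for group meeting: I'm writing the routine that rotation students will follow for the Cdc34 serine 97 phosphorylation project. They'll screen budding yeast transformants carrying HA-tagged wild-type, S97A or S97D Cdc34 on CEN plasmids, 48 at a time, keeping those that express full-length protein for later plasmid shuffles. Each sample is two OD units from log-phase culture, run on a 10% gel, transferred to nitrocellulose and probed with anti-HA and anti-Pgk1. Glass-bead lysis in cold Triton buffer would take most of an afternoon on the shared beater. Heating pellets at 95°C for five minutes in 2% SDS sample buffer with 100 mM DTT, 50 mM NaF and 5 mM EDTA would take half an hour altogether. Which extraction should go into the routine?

We only need this blot to tell us whether a transformant makes full-length tagged Cdc34, so let's ask whether hot SDS could get that wrong. It destroys activity and complexes, but we are measuring neither. DTT and heat should strip ubiquitin from the catalytic cysteine, which would spoil a charging assay but here simplifies the pattern. The phosphatase inhibition is incomplete, but we aren't scoring phosphorylation, and the alanine and aspartate substitutions are unaffected. Proteolysis could make a good clone look truncated, yet rapid heating in SDS generally gives yeast proteases less opportunity than an afternoon of Triton lysates does.

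The cell wall is a more serious objection, because heating without beads extracts yeast proteins incompletely. Still, Cdc34 is small and soluble, the cells are in log phase, and two OD units should be ample for an HA blot. Pgk1 will reveal failed extractions, so a lane lacking both signals is simply uninformative. Even if we occasionally miss a good clone, we only need a few per construct. That doesn't justify the beater, or a trial of both methods.

The costlier mistake would be to shuffle a clone whose convincing band was never Cdc34. We are relying on a band at the expected height being the HA signal, but Pgk1 runs near 45 kDa, and acidic Cdc34 migrates above its calculated 34 kDa, higher still with a tag. Depending on the tag and secondary antibodies, the two could be confused. Bead lysis would do nothing to prevent that, whereas seeing the same membrane before and after adding anti-Pgk1 would settle it.

We'll put the five-minute, 95°C SDS extraction into the routine, with the instruction to image anti-HA before probing for Pgk1. I'm confident that it is the right extraction for this screen.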